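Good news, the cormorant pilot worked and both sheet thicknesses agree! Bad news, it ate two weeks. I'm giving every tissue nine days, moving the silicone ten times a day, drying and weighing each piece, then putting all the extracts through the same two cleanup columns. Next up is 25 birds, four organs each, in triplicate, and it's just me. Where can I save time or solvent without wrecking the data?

I'd cut the triplicates first. One sampler per organ, with triplicates on a random 10% or so, takes you from 300 extracts to about 120, and birds will probably differ far more than replicates do. Expose a spare piece in each jar and freeze it as insurance.

Next, shorten the exposure by tissue. Agreement between thicknesses supports equilibrium by day nine, but it may have come much earlier. Try days 1, 2, 4 and 7 on one bird with the thinner sheet, judging by your most hydrophobic analyte. Fat often needs only a day or two without moving. Lean organs need fresh contact, so test three or four moves a day there, keeping both thicknesses as your check.

For cleanup, split a spiked pilot extract and compare both columns against one small column. Silicone carries over little fat, so acid silica alone often suffices for PCBs, though it destroys dieldrin and endrin. Use Florisil if you need those. Switch if recoveries and chromatograms hold up.

Keep the drying and weighing, since you need the silicone mass, and each piece's own gain lets you correct for contaminants carried in with fat. Uptake can differ between organs without following their lipid content, so check your pilot weights for which extracts will be fattiest. Keep blanks and recovery standards in every batch too. Precut and clean all the silicone together, then run about five birds at a time, with all four organs together so batch effects don't look like organ differences.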